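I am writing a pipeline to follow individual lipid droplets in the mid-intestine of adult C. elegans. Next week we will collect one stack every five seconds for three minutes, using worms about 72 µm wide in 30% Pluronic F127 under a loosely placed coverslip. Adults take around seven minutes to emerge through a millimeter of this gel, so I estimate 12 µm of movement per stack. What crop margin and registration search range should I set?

Change the mount before choosing either number. Crossing time measures only net burrowing, which can be ten times slower than crawling. Your adults will probably move nearer 120 µm per stack and also roll, which a wider search cannot repair.

First, flatten them to slightly under half their diameter so that the glass grips them. Blend 30 µm polystyrene beads into the cold F127, and push the coverslip down onto one layer of beads within two minutes. Your compression will be 1 − 30/72, or 0.58, and body movement should drop to 1–2 µm. Do not compromise on 40 µm beads, which leave some 25 µm. Adults handle the tighter mount well if released within ten minutes.

Next, measure landmark shifts in several worms over the full three minutes, because this mount has not performed equally well everywhere. If five-second steps reach tens of microns, check the gap and remount.

Finally, set the search range above the largest remaining step and the crop margin above the total excursion. Allow a few extra microns for internal movement of the droplets.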